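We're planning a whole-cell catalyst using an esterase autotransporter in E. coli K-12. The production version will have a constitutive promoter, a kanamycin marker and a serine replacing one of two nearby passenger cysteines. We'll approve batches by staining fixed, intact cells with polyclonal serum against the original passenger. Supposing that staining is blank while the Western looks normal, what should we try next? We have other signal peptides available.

You would be judging an altered protein by its recognition as the original. Binding can fail because a site is covered, even with the target in its proper place. Immunologists see this with Siglec-1, a receptor masked by sugars on its own cell: clipping off the sugars brightens staining with one antibody, as though more receptor had appeared.

Your serine could have a comparable effect through folding, although there would be no coating to clip off. You might then spend weeks swapping signal peptides to repair export that already works. A lone cysteine replacement can abolish polyclonal staining while the passenger stays exported and functional, apparently with its epitopes hidden. The same serum still sees it denatured on a blot. The evidence is narrow, so your esterase needs its own check.

Try protease shaving first. Start with 10^9 unfixed cells per mL and 20 µg/mL proteinase K at 37°C, timed to remove the original passenger while sparing a protease-sensitive periplasmic protein. Stop the reaction and blot treated and untreated samples. If the variant's band disappears, keep your signal peptide and change your batch test. If it persists, check digestion in permeabilized cells and stain for a distant tag before blaming export.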